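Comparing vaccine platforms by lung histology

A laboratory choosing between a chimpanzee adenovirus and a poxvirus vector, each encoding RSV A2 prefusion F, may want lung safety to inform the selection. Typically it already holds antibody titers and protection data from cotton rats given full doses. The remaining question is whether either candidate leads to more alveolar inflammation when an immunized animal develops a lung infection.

The comparison depends on obtaining seropositive, infected animals for each candidate. Potent vectors can protect virtually every seroconverter against the matched strain, and a tenfold heavier challenge tends to add alveolitis without overcoming that protection.

Pair a heterologous challenge with threshold vaccination instead. Administer 10⁵ pfu of RSV B Wash 18537 at week seven and sample lungs after five days. Titrate each vector in two- to threefold steps toward roughly 75% seroconversion, since generous doses cross-protect. For Ad26, the window is about 2×10⁵ to 6×10⁵ particles. It is not established for other platforms, so each needs its own pilot. Enrollment equals the required number of seropositive, infected animals divided by their pilot proportion, plus an allowance.

Classify animals by lung virus and by prechallenge antibody, whether binding or neutralizing. Test each class against mock-vaccinated, previously infected and formalin-inactivated vaccine controls, after confirming significant enhancement in the last. Retain full-dose groups to catch pathology without culturable virus. The outcome can guide selection but cannot establish safety in infants.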